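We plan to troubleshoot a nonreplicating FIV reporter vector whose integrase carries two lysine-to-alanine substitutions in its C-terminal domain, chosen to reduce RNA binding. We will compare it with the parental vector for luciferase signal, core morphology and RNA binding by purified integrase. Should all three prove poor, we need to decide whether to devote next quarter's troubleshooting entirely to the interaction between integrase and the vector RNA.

The natural first move is to confirm weak RNA binding and blame it for the low signal. That would overlook any protein partner lost along with it. In HIV-1 integrase, TAR RNA and host INI1 depend on overlapping parts of the C-terminal domain, and K264A/K266A and R269A/K273A reduce both interactions similarly in the isolated domain. FIV integrase need not have the same partners, so our analysis will establish its own losses.

We will first list the known partners of the FIV domain and check whether the parental protein binds INI1. For each partner that binds, we will run triplicate pull-downs at subsaturating input, using equal amounts of full-length parental and mutant integrase. HIV-1 wild type and W235F will be positive controls for INI1, with W235E as the negative. LEDGF cannot substitute, since W235E binds it well.

If partner binding survives, we will immunoblot particles for those partners normally packaged. We will commit the quarter to RNA only if these checks pass or independent evidence implicates it. Otherwise, we will divide the work between RNA and the lost partner.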